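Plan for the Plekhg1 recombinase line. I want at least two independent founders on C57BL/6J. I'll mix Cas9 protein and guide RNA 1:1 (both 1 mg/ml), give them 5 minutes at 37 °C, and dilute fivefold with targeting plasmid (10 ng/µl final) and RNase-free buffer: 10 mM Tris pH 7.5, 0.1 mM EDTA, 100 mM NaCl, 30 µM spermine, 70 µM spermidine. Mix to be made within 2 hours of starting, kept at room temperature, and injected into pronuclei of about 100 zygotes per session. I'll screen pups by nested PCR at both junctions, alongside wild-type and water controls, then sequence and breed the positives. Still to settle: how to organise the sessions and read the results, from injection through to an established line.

The Cas9 molecule first meets a roughly fivefold molar excess of guide, assuming a single guide RNA, and loads within minutes. It then waits at about 0.6 µM in RNase-free, buffered salt. Later zygotes would suffer only if most of the complex decayed during the session, but loaded Cas9 is very stable and protects its guide. A few hours at room temperature should cost little.

The plasmid meets polyamines, which can condense DNA at low ionic strength. With 100 mM NaCl and these micromolar concentrations, significant precipitation is unlikely. Without magnesium, Cas9 cannot cut in the tube, although the donor should lack an intact guide site so that it and the finished allele survive in the embryo.

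The zygote experiences cooling and pH drift while outside the incubator, so batches of 20 to 30 in M2 should be returned within about half an hour. Once injected, it may repair the cut before or after DNA replication, so founders can be mosaic.

The plan can proceed as written. Make fresh mix for each session, spin it briefly, inject when pronuclei are clear, and transfer survivors to pseudopregnant females. As rough estimates, 100 zygotes give 10 to 25 pups and zero to two founders, so allow three to five sessions. Place the genomic primers outside the homology arms in both PCR rounds, and accept candidates with both junctions sequenced and clean controls. Breed each separately to C57BL/6J, screening several litters if transmission is low. In the first generation, confirm the full insert and a single donor copy without backbone, then check recombinase activity with a reporter cross. Each founder whose offspring pass establishes an independent line.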